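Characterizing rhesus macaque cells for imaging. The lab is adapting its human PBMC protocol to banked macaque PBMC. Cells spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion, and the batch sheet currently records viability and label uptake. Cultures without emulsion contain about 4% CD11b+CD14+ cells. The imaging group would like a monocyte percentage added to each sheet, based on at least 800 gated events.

1. Measure the labeled harvest itself. In human PBMC, this treatment can leave only about 5–12% of the unlabeled monocyte frequency while viability and uptake look excellent. Copying the 4% figure could therefore be badly misleading.
2. Begin with paired labeled and unlabeled cultures from several animals, handled and transported identically. The human estimate is tentative and cannot be assumed to hold for macaques.
3. Size this pilot generously, using 0.05 only as a placeholder. Collect 800 / (0.04 × 0.05) = 400,000 live events, since the usual 20,000 might contain just a few dozen monocytes. Divide by viability and by staining and gating retention to find how many cells to stain.
4. Replace the placeholder with a value just under your lowest labeled-to-unlabeled ratio, so that routine runs rest on macaque data.
5. Record absolute monocyte recovery separately, because low-attachment plastic and scraping do not guarantee it.
6. If recovery is low, stain a cold EDTA flask rinse and add macaque-reactive CD64 and HLA-DR antibodies. These help separate adherence from CD14 loss.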